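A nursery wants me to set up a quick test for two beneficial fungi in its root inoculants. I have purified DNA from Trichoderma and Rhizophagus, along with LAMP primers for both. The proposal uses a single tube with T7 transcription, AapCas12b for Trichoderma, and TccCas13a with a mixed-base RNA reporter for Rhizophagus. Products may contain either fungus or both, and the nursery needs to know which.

The proposal assumes that AapCas12b leaves RNA alone, but once activated it can cut that mixed-base reporter. A product containing only Trichoderma might appear to contain both fungi. Reports conflict on whether this affects a combined assay, so I need to find out in my own buffer.

My first experiment will be the full mixture with abundant Trichoderma target alone, compared with a no-target tube. Water by itself would miss the problem because Cas12b would never switch on. I will also try each activated enzyme on each reporter at working temperature.

If the RNA channel stays flat, TccCas13a can stay. Otherwise, I will pair AapCas12b and a poly(T) DNA reporter with HheCas13a and poly(U), which AapCas12b spares. HheCas13a can fail in one pot, so I must screen primers and guides and see a usable signal before committing. TccCas13a would be limited to an internal control.

Finally, I will test neither fungus, each alone and both together. The design passes only if plentiful Trichoderma leaves the Rhizophagus channel at baseline.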